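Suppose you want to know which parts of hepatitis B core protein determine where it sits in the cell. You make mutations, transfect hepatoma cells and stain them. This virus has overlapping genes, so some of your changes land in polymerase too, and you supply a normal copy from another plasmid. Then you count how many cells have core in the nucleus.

How much of that second plasmid would you add? Most of you will say plenty. The trouble is that polymerase influences the thing you are counting. It tends to hold core in the cytoplasm, perhaps by drawing it into packaging complexes, although that explanation is untested. A strong nuclear phenotype will probably survive, but you might miss a subtle one.

So start with more than five parts core plasmid to one part polymerase, by mass. Divide your total DNA by six and stay under that. For 2,000 nanograms, 250 of polymerase and 1,750 of core is sensible. This is a rule of thumb from limited experience, so take a nuclear mutant, keep its dose steady, and replace polymerase stepwise with empty vector. If more nuclei light up, use less polymerase.

Now, what will you compare against? Wild-type core can be quite nuclear during the first day or two, or at low doses, becoming cytoplasmic as it builds up. Measure that in your own hands. Give your mutants the same dose, time point and antibody, and run a Western blot. Otherwise, poor expression may pass for altered trafficking.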